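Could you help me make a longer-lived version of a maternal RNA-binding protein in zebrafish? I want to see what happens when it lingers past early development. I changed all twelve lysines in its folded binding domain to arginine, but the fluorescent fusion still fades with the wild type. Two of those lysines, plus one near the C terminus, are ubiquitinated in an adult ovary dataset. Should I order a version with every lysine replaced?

Order four smaller changes instead: each ubiquitinated lysine replaced alone, and the three replaced together. Build them all from wild type.

Your existing mutant may already contain the substitution you need. Eleven additional changes in the same fold could hide its benefit, possibly by making the protein unstable for another reason. Replacing every lysine carries that risk too. The evidence for this effect comes from a plant protein, so let the single mutants tell you whether it applies in fish.

Image the old and new constructs beside wild type before fading begins, and in any cells that normally keep the protein. A weak starting signal makes later loss hard to interpret, while a normal one does not clear the construct of suspicion. Next, count the proportion of cells retaining fluorescence in stage-matched embryos from independent lines.

Should the triple persist, compare its likeliest site with the other two combined. Should all singles fail, test pairs. For your developmental work, choose the least altered variant that persists reproducibly and localizes normally.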